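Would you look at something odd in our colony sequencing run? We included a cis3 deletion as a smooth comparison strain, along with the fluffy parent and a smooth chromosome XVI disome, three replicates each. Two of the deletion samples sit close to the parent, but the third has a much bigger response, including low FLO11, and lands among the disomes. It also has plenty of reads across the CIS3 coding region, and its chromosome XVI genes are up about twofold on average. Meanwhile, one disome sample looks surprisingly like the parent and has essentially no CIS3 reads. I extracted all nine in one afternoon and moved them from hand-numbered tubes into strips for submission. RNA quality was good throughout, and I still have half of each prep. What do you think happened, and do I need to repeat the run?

Two samples were almost certainly swapped, probably during transfer into strips, and you shouldn't need to repeat the run. Each carries the other's genotype, and the reciprocal pattern argues against contamination.

1. Confirm that the supposed disome lacking CIS3 reads has normal chromosome XVI expression and, if applicable, reads from the deletion marker. Check all nine for intermediate values suggesting mixing.
2. Relabel the pair based on genotype, document the change, and keep the raw files untouched.
3. Rerun the analysis with and without those two to check that the conclusions hold.
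4. For independent confirmation, run CIS3 RT-qPCR on the retained preps. Correct identities there place the swap at transfer or later. Resequence only if a sample looks mixed.

Once corrected, your data suggest that cis3 deletion makes colonies smooth with little expression change.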